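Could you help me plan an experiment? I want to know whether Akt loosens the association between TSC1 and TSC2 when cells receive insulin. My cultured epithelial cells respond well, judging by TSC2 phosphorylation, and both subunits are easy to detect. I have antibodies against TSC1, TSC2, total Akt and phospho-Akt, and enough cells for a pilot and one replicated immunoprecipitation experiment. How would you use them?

Most people would first precipitate TSC2 and blot for TSC1. That samples every TSC complex in the cell, although Akt probably occupies very few. If a fraction f is bound and a proportion d of those lose TSC1, the signal drops by about f × d. Losing half from a pool of 1% gives 0.5%, which no blot will resolve.

**Precipitate Akt, and measure the TSC1/TSC2 ratio in what comes with it.**

1. Use the total Akt antibody. The phospho-antibody would capture very different populations before and after insulin.
2. In the pilot, estimate f by dividing the fraction of input TSC2 recovered by the fraction of Akt recovered. Washing losses make this an underestimate. Expect to need milligrams of lysate.
3. Confirm that binding survives your buffer. Start with 1% Triton X-100, 1% deoxycholate and phosphatase inhibitors.
4. Starve cells for 24 hours, then give 1 μM insulin or vehicle for 15 minutes. Run Akt and control IgG pulldowns from each.
5. Blot for Akt, TSC2 and TSC1, exposing eluates separately from inputs if necessary. Require steady inputs and bands above IgG background.
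6. Calculate TSC1/TSC2 and TSC2/Akt. If the first falls while the second holds, the bound complexes have changed composition. If both subunits fall together, Akt is just binding less complex.
7. As material allows, add a parallel TSC2 pulldown to see whether the change is confined to the bound pool, an Akt inhibitor to test causation, and TSC2 knockout cells, in which TSC1 should vanish from the eluate. Run any activity assay on the Akt pulldown too.

This will fail if Akt lets go too quickly, and TSC2 is the better bait if altered complexes accumulate after release. Support comes mainly from one laboratory's semiquantitative blots, so rely on your own replicates. A lower ratio could also mean that Akt prefers TSC2 that is already free, and it will not tell you how much this pool contributes to signaling.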